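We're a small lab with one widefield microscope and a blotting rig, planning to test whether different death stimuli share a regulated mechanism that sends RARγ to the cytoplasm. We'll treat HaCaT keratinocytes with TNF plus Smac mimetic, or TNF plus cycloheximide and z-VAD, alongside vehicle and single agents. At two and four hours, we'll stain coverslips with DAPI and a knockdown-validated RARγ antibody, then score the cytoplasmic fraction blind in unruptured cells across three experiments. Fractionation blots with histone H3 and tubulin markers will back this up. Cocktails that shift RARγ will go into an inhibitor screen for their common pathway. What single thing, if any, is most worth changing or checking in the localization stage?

The screen will be worthwhile only if cytoplasmic RARγ reflects something the cell regulates, so the issue is how else the signal could get there. Antibody cross-reactivity is largely covered by the knockdown validation, and the effects of cycloheximide or Smac mimetic alone are covered by the single agents. Dying cells will detach during washing, but losing the most affected cells should mainly shrink a real shift. Rounding can blur nuclear light into the cytoplasm on a widefield microscope, although that would not produce a matching shift on a blot.

The harder problem arises before fixation. An unruptured cell has an intact plasma membrane, but its nucleus may already leak. During apoptosis, caspases cleave nuclear pore components and lamins, allowing soluble nuclear proteins to escape while the plasma membrane still retains them. TNF plus Smac mimetic could plausibly do this within four hours. The z-VAD in the other cocktail blocks that route, but does not guarantee an intact nuclear barrier in cells heading toward necroptosis.

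Fractionation would not expose such leakage. Histone H3 is bound in chromatin and pellets even with a perforated nucleus, while tubulin reports only cytoplasmic carryover into that pellet. Any RARγ not bound to DNA could enter the cytosol, in the cell or during lysis, with both markers looking clean. Images and blots would then agree, and inhibitors that merely delay death would score as blocking a shared export pathway.

The most valuable change is therefore to add an unrelated soluble nuclear protein as a leakage marker, read in the same cells and fractions as RARγ. A nuclear-targeted tandem fluorescent protein of similar size would suit the existing equipment. Only cocktails that move RARγ while this marker stays nuclear should advance, since otherwise there is a substantial risk of screening for the causes of nuclear breakdown.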